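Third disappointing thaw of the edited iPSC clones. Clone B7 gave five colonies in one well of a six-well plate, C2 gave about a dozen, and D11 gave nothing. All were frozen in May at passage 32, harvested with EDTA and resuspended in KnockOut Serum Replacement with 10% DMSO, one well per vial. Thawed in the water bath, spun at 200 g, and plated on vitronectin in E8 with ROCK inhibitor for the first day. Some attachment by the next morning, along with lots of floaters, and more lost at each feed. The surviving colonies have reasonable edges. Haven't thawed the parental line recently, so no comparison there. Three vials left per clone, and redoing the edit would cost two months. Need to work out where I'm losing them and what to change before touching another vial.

My best bet is the May freeze, since all three clones are poor, with further losses from handling after the thaw. Good colony edges suggest the survivors are fine. First I should expand and rebank any B7 and C2 colonies still growing, which may spare those vials entirely.

These are the suspects, likeliest first:

- The cells went in badly. Overgrown wells, clumps pipetted too small, a long wait in DMSO or uncontrolled cooling would explain the floaters, and perhaps the later losses, since injured cells can take days to die. I'll check May's notes, including the container used and time spent at −80°C. Future banks get frozen at 70 to 80% confluence, in cold medium, at 1°C per minute, and moved to nitrogen the next day. Containers can miss their advertised rate, so I'll first log ours with a probe in a dummy vial, expecting about 30 minutes from −10 to −40°C, and change it if it's far off.
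- The survivors are too sparse when ROCK inhibitor comes off, which fits the losses at feeds. They need a smaller well and longer protection.
- I'm breaking up clumps or diluting too abruptly at the thaw, so I need wide-bore pipettes and dropwise dilution.
- The vitronectin or E8 is off. This is unlikely if routine passages attach well, and fresh reagents would settle it.

To separate these, I'll freeze healthy parental cells by the May method, in the same container, then split a thawed vial between my current conditions and the rescue conditions below. Good recovery in both points to the May batch or its storage. Improvement only with rescue points to plating, and failure in both points to my freezing, thawing or reagents. Viability at thaw and photographs at 24, 48 and 96 hours will show when they die and whether the survivors grow.

For the rescue, I'll thaw until a sliver of ice remains, dilute dropwise, spin, and gently plate into one 12-well well on laminin-521 or Matrigel. I'll use CEPT or 10 µM Y-27632 for 48 hours and feed slowly down the wall. C2 goes first and D11 last.

If recovery stays poor, a few colonies are still enough to rebuild a bank. After that bottleneck, I'll recheck the edit, karyotype and mycoplasma status.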